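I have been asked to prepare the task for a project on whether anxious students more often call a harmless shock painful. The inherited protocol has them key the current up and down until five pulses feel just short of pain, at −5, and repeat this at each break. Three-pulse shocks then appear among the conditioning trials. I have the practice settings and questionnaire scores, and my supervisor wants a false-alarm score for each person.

Scoring every painful report as a false alarm would assume that these shocks stay below threshold. A level chosen by keypress can feel much worse when imposed, even with two pulses removed. I might expect occasional pain and get it on most trials. Resetting at breaks won't rescue me, since currents can rise as though people were habituating while their ratings rise too. The evidence is narrow, so I'll pilot our actual sequence, aiming for half painful across cues. If it overshoots, I'll try two pulses and recheck. I'll relate anxiety to each person's difference between cues.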